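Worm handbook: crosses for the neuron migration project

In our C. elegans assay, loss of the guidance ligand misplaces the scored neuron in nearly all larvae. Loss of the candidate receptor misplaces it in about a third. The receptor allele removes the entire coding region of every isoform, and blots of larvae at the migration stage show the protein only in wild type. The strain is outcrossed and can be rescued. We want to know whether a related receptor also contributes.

Build the double mutant now. A mild phenotype can reflect leftover protein when an allele spares usable coding sequence, but this deletion leaves none and protein loss is confirmed.

1. Cross the deletion to a verified null of the related receptor, so that enhancement is interpretable.
2. Score the double, both singles, the ligand null and wild type together, because penetrance and severity must be compared under identical conditions.
3. Check whether the double exceeds both singles and approaches the ligand null. That pattern supports overlapping receptor functions, although it does not prove binding.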